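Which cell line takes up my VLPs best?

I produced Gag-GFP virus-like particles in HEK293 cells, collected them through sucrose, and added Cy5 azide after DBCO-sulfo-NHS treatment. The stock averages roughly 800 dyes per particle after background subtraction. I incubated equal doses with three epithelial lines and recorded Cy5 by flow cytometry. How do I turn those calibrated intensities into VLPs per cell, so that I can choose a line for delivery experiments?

Dividing by 800 is customary, but assumes that VLPs share the dye equally with co-purified extracellular vesicles. Vesicles can hold nearly all of it, so you might be ranking vesicle uptake. First count GFP-positive and total particles; the GFP-negative fraction is f. Measure dyes per vesicle, E, on mock-transfected material with equivalent culture history, vesicle concentration and labelling. Estimate VLP loading as (800 − fE)/(1 − f), propagating errors, and image the stock for GFP/Cy5 overlap. If loading is indistinguishable from zero and overlap is rare, measure uptake through a genetic Gag tag instead.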